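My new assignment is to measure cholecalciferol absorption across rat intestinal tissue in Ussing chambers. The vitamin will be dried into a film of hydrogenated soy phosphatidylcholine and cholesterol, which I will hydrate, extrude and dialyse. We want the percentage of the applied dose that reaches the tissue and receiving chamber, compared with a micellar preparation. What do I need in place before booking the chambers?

An absorption percentage comes from dividing the vitamin taken up by the vitamin applied, and my applied material will have passed through an extruder and a dialysis step. If I use the weighed amount as the denominator, any processing loss will look like poor absorption.

There is reason to check. Liposomes of DSPC, cholesterol and DSPG or DPTAP keep only about 2% of film-loaded calcitriol through those steps, despite acceptable size and charge. With DOPC they keep about 60%. My lipid is saturated like DSPC, and my vitamin is related to calcitriol, but those figures may not carry over. I need my own recovery value.

First, I will make a small batch as proposed and another with DOPC, which is worth trying here. I will save a well-mixed sample of each before extrusion.

Second, I will dissolve those samples and the dialysed products in solvent and assay them by reversed-phase chromatography against cholecalciferol standards. Percentage loading is 100 × concentration after dialysis ÷ concentration before extrusion. I will note volumes too, so that I can recognise simple dilution.

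Third, I will measure lipid and calculate how much lipid and stock the highest dose would put in a chamber. If the tissue tolerates both, the hydrogenated batch is usable even with modest loading. Otherwise I will move to DOPC, provided it does better. Should that also fall short, I will look for the vitamin in the filter and dialysate.

Fourth, I will include empty liposomes at matching lipid levels and free vitamin alongside the micellar comparator. Any stock that has sat in the fridge gets assayed again before use.

Finally, I will calculate the applied dose as measured concentration times volume added, for every batch. I will run the two pilot batches first and book the chambers once one supplies the top dose at a tolerable lipid load and volume.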